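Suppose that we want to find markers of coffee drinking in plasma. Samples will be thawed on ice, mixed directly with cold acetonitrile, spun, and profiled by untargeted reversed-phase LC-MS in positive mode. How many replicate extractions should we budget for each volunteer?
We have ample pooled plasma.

Before counting replicates, notice that part of every sample is thrown away unmeasured. Whatever clings to that part goes too, lowering totals and skewing the remainder. Bacterial films, for example, can retain stain that the measuring solvent should remove, hiding real differences. Here the protein pellet probably retains hydrophobic metabolites. Signals can be weak and scattered, so we would buy extra replicates and still miss faint markers.

Settle the extraction first. Bringing plasma to 1% formic acid before precipitation raises signal in both polarities and tightens replicates mainly in positive mode. Weaker acid falls short, and acidifying afterwards does not restore the signal. Mix 90 µL with 10 µL of 10% acid, then add 400 µL of acetonitrile. Extract five pool aliquots each way, confirm the gain, and budget from the adopted method's variation.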